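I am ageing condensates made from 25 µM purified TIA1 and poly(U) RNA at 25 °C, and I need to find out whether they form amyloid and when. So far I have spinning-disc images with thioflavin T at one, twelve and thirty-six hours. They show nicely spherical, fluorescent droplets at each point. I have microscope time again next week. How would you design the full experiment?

Move the timing measurement to a plate reader. New droplets already light up with thioflavin T, probably because their viscous interior hinders dye rotation, and they may look no different once fibrils exist. Your images therefore leave the question open. Keep the microscope for documenting morphology, and do not make brightening a condition of conversion.

1. Mix your condensates with 20 µM dye, seal the plate and start immediately at 25 °C. Read every 15 minutes, exciting at 440 nm and collecting at 485 nm, with a gain that keeps preformed fibrils below saturation.
2. Subtract a blank containing poly(U) and dye. Include a variant that condenses without fibrillising, if you have one.
3. If the signal clearly outgrows control drift, continue to a plateau. Report when it crosses (fresh signal + plateau signal)/2, across independent preparations. This half-time need not mean half the TIA1 has converted.
4. Compare fresh and aged material by negative-stain electron microscopy, including some aged without dye. New, unbranched fibrils together with a sustained rise establish conversion.
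5. Seed parallel wells with preformed fibrils, which should bring the half-time forward.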